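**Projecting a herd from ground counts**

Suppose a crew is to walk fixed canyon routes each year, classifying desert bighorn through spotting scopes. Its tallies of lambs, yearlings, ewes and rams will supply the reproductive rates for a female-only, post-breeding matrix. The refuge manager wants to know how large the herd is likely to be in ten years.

Expect a sparse yearling column, since desert bighorn counts often show few or none among 50 or more ewes. For each sex, the column should hold about half of last year's lambs, discounted for mortality and route coverage. When it repeatedly holds fewer, divide lambs by ewes and all yearlings together to obtain R. Calculate female lambs as 0.5 × (R × adult females + 2R × yearling females). The doubled term represents both yearling sexes. It is exact when they are equally numerous in the denominator and yearlings form the same share of model and count.

Why do the yearlings go missing? Most likely, observers take them for ewes, which both sexes resemble at a distance. That spreads the lambs over nonbreeders, so a rate applied only to adults loses some. Yearlings might also be scarce, unseen or listed as rams.

Whether pooling improves growth predictions is an open question, which later herd estimates can help answer. Adopt it for a persistent shortage, and reduce the doubling if photographs show young males landing outside the denominator.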